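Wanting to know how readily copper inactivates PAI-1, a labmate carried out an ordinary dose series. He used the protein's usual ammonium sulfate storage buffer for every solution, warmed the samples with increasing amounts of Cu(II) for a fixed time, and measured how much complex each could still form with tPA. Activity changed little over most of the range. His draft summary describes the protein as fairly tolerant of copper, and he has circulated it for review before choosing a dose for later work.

Repeat the challenge with the ammonium sulfate lowered to about 100 mM. A storage level of 250 mM protects PAI-1 against copper as well as against spontaneous latency, so the apparent tolerance may belong to the buffer. Half-inactivation in 30 minutes needs on the order of 150 µM copper at the lower level and more than six times as much at the higher one.

He should go on holding the protein cold in high salt. Only when the tubes are ready should he exchange or dilute it to 4 µM in 50 mM MOPS and 100 mM ammonium sulfate, pH 7.4. He should then apply zero and 5–1000 µM pH-adjusted CuSO₄ for 30 minutes at 37 °C, add equimolar tPA, and quantify the complex on a non-reducing gel. Each background-corrected band is expressed relative to its incubated copper-free control, and the dose is interpolated on a log scale.

The evidence for the exact midpoints is slim, and recovery after dilution needs checking, so he should include the original buffer alongside. His summary should state the salt concentration with any dose it reports.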